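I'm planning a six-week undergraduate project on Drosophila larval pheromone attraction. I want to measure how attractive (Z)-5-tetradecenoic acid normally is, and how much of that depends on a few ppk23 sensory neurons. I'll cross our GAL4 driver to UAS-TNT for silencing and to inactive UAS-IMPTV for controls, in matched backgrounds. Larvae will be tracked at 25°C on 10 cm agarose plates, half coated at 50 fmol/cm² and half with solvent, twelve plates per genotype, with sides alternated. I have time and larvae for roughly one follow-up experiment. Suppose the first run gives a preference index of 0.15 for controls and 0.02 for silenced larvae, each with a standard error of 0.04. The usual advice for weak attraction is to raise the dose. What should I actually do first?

The controls sit nearly four standard errors above zero, so there is attraction. The genotype difference is 0.13 with a standard error of about 0.057, which suggests dependence on these neurons but hardly measures the fraction. Before raising the dose, I need to ask why 0.15 is small.

The acid could stick to plastic during dilution or partition into the agarose, leaving less than the nominal amount. It is not very volatile, though, and diffusion should only blur the boundary slightly during a short assay. Larvae also deposit this pheromone themselves, so they could mark the solvent half, although I have no evidence that they add enough to matter. Alternating sides handles room bias. These effects would apply to both genotypes, and none shows that the dose is too low. A higher dose could also recruit other neurons or become aversive, changing the very dependence I want to measure.

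Then the signal reaches the neurons, and in my controls those neurons are expressing GAL4 and a mutant toxin. IMPTV is designed not to cleave synaptobrevin, which makes it a good comparison for TNT, but that doesn't prove that expressing it leaves a few sensory cells unaffected. Matched backgrounds can't settle this. If it partly impairs them, I would underestimate normal attraction, and extra pheromone could conceal the problem. That is only a risk, but neither of my genotypes tells me directly what an unmanipulated larva does, which is my first aim.

I'll spend the follow-up repeating the assay at 50 fmol/cm², running both crosses alongside larvae of the same background with no transgene expression. If those respond much more strongly, they become my baseline for normal attraction. If they also give about 0.15, I'll report modest attraction at this dose, with a better estimate of the silencing effect. I'm fairly confident in this choice, though unsure which result I'll get.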